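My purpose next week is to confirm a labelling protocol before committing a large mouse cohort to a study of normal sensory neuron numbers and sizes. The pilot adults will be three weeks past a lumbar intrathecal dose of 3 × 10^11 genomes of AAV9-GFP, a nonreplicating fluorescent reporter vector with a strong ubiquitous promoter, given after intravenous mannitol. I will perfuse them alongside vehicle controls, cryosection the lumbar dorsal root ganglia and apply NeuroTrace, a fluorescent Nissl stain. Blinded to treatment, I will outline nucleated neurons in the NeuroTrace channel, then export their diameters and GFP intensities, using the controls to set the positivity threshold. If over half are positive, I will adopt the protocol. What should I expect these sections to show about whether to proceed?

AAV9 in the lumbar cerebrospinal fluid reaches dorsal root ganglia readily, and three weeks is enough for strong expression, so labelling over half the neurons is plausible. Autofluorescence should be handled by your vehicle threshold. Counting nucleated profiles favours cells with large nuclei, but that modest bias is unlikely to decide the pilot.

The harder question is whether the labelled neurons are still normal. The vector cannot replicate, but a mouse has only a few hundred thousand sensory neurons, and you are giving roughly a million genomes for each. Even if a tiny fraction arrives, some cells will carry many copies of a strong promoter. Heavy transgene expression can injure these neurons, and although mice are generally less susceptible than primates, this is a high dose.

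That matters for your stain. NeuroTrace largely marks ribosomal RNA, and stressed sensory neurons undergo chromatolysis, in which Nissl substance disperses, the nucleus moves aside and the cell may swell or shrink. The brightest GFP cells could therefore be the palest in the channel you use for outlining. Blinding would not stop you missing them, and any dead cells would already be absent. If you began with 80 positive neurons in 100 and lost or overlooked 30 of them, you would score 50 of 70, or 71%, and comfortably pass a protocol that distorted both numbers and sizes.

I would expect plenty of GFP, with a substantial risk of weak Nissl staining and altered morphology in the brightest cells. Outright loss by three weeks is less certain. Do not adopt the protocol on positivity alone. In these sections, check for GFP-filled neurons you failed to outline, and plot NeuroTrace intensity against GFP. Also compare stereological counts and size distributions with vehicle controls, using an independent neuronal marker such as PGP9.5 and treating each mouse as the replicate. If bright cells are pale or either measurement shifts, repeat the pilot at a lower dose before committing the cohort.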